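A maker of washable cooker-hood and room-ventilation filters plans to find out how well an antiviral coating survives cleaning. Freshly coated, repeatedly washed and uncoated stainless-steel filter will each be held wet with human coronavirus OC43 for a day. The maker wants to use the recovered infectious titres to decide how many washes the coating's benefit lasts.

Each final log titre equals the start minus decay minus a surface loss. Bare minus coated therefore gives only the difference between two surface losses. Bare filter loses about 4.5 log of OC43, more likely through inactivation than through slow binding in the mesh. An active coating can thus score zero, and a stripped filter can still yield little virus.

Incubate inoculated plastic alongside for equally long to measure decay alone. Plastic minus bare then gives the steel's share. Report both references, and count only those washes after which coated filter still beats bare.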